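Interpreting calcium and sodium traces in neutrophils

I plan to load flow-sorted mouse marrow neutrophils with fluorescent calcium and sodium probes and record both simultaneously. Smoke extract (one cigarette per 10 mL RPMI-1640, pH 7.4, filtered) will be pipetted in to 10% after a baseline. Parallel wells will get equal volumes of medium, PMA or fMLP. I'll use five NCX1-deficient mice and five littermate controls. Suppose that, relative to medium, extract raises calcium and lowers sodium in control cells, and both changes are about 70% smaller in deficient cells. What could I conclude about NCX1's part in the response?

You could conclude that NCX1 is needed for most of the extract-induced calcium rise and sodium fall, most likely by operating in reverse mode, bringing calcium in while exporting sodium.

The direction of the changes supports this. Reverse exchange moves three sodium ions out for each calcium ion in, and losing NCX1 shrinks both signals by a similar proportion. Pipetting can stimulate mechanosensitive channels such as Piezo1, but your medium wells receive the same disturbance, and the response is measured relative to them. Opening those channels would also let sodium in, whereas you see it fall, so they do not explain this pattern.

Provided the difference holds across the five mice per genotype, about 70% of the measured response depends on NCX1. That is not necessarily its exact share of the ion flux, because calcium entry can trigger further calcium signalling. The remainder could reflect other pathways or residual exchanger, and the PMA and fMLP wells will show whether the dependence extends to other stimuli.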